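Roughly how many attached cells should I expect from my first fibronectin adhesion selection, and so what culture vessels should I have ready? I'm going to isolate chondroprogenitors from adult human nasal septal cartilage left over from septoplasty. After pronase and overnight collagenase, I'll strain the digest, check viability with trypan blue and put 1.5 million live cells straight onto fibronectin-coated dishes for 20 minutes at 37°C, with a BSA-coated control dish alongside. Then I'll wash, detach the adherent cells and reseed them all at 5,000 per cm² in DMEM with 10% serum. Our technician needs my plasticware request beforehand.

At 5,000 cells per cm², each one percent of the 1.5 million input that is recovered supplies 15,000 cells and needs 3 cm². The choice of vessel therefore depends entirely on the attached fraction.

It is tempting to equate that fraction with the frequency of chondroprogenitors, often taken to be around one percent or less, and to request only a few small wells. However, that figure describes colony-forming cells, mainly in articular cartilage, whereas the reseeding count includes everything that sticks. Ordinary chondrocytes also carry the fibronectin receptor α5β1, so twenty minutes of adhesion enriches for progenitors without excluding other cells. Septal cartilage is also a different tissue, and any residual perichondrium contributes readily adherent cells. Attachment could therefore reach tens of percent, though reported results vary from lab to lab.

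There are risks in the other direction too. Pronase and prolonged collagenase can damage surface receptors in cells that still exclude trypan blue, and washing and detachment both lose cells. The BSA dish will show how much attachment is nonspecific, but only on the day, after the request has been filled. A working guess of around 100,000 cells is reasonable, provided it is treated as uncertain by severalfold either way.

The arithmetic shows how much that uncertainty matters. Recovery of one percent suits roughly one well of a 12-well plate. Five percent gives 75,000 cells and needs 15 cm², or four such wells. Ten percent needs 30 cm², about three wells of a 6-well plate, and thirty percent needs 90 cm². Even complete recovery requires only 300 cm², or four T75 flasks. Covering the whole range is thus cheap, and unopened plastic keeps, so spending a donor sample on a pilot is unwarranted.

The request should be for one 24-well plate, one 12-well plate, one 6-well plate and four T75 flasks, in addition to the coated dishes. Count the detached cells in a small volume, divide by 5,000 to obtain the area in cm², and open only the vessels that best match it.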